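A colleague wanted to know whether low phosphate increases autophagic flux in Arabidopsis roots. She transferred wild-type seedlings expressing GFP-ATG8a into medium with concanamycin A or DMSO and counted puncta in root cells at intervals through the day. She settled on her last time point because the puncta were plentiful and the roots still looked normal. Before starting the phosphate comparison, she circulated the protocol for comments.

Her time course can show how soon the drug works, but it cannot show when to stop. Concanamycin also disturbs membrane traffic, and GFP-ATG8a can label aggregates or other membranes in roots that look normal. Any such puncta caused by the drug would be scored as flux.

She should repeat the pilot alongside an atg7 null carrying the same reporter, at both phosphate levels. For each genotype, medium and time, she should subtract mean puncta per cell in DMSO from the mean in drug. The minimum exposure is reached when this difference is reproducibly positive in wild type and a pH probe shows impaired vacuolar acidification. The maximum is reached when the null's difference starts to leave zero, or sooner if counts saturate or roots deteriorate.

She should use one time inside those limits for both media, even if inhibition is still partial. At that time, the confidence interval for the null's difference must exclude anything large enough to explain a phosphate effect. If no time qualifies, she needs another dose or inhibitor.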